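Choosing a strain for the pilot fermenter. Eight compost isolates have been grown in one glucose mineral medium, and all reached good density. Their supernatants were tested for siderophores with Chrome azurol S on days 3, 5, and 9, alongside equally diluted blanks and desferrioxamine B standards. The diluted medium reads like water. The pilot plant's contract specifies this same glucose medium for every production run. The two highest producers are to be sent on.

1. Check what the ranking must predict. One carbon source can hide strains that produce well on another, which matters when the medium is open to choice. Here the screening medium is the required production medium, so additional substrates are unnecessary.
2. Calculate (blank − sample)/blank at 630 nm, convert against the standards, and multiply by the dilution factor to put all samples on one scale.
3. Send the two isolates with the highest titers, treating close values as ties because the assay is semiquantitative. Low production in this medium is a valid reason for exclusion.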